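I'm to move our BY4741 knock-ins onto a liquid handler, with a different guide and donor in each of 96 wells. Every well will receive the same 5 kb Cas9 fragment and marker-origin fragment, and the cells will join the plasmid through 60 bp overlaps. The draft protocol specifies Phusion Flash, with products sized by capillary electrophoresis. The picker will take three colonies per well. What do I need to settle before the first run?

With only three picks, I depend heavily on the edited fraction. Most unedited colonies will come from plasmids that have the marker and origin but lack another part. Phusion Flash Cas9 assembles poorly, and I would be dispensing it into every well. A peak of the expected size won't tell me how well it joins.

At roughly 40% edited, three picks all miss with probability 0.6³, or about one well in five. PrimeSTAR GXL should bring editing to around 60%, making that about one in sixteen. That is worth its higher error rate.

For batch acceptance, I'll re-amplify purified, diluted plasmid parts with approximately 20-base primers located at their very ends. The tailed production primers can't reveal missing overlaps. Each pair gets a correctly assembled plasmid and a no-template well, and I'll troubleshoot the assay unless these come out positive and negative respectively. A part that then gives no product gets remade.

I'll change the protocol to GXL for all plasmid parts, leave the donors on Phusion Flash, and track edited colonies over total colonies picked.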